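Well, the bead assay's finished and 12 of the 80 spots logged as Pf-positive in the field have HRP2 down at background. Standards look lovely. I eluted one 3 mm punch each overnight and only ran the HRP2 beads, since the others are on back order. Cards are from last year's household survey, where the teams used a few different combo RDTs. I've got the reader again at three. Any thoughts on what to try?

I'd first check which RDT each of the 12 had and which lines appeared. My bet is that some were pLDH-only results logged as Pf-positive. The bead assay is far more sensitive than an RDT, so a true HRP2 line should rarely give background.

These are the causes I'd consider, likeliest first:

- The field result may reflect another species, a misread or a logging error. Malariae, ovale and vivax trigger pan lines without making HRP2. If any teams used Bioline P.f/P.f/P.v, malariae and ovale can trigger its Pf-pLDH line too, though this may not hold everywhere. Recode that line alone as "malaria, species unresolved" for now. Look for clustering by kit or team, and confirm by species PCR.
- The spots may have degraded or eluted poorly, which good standards won't reveal. Look for pale eluates, punches that stayed brown or a shared storage bag, and check bead counts in those wells too.
- Some may be falciparum with hrp2/3 deletions, though a pLDH-only field result can't separate these from other species.
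- Very high antigen can suppress the signal, though rarely to background. Dilution will expose this.

At three, rerun the 12 leftover eluates at your usual dilution and a further 1:10 and 1:100, alongside a few positives from the same survey and a negative spot. Spike another aliquot of each with a mid-range standard. A positive plain repeat points to a well error, a rise on dilution suggests a hook effect or interference, and a negative with good spike recovery means the eluate really lacks detectable HRP2.

Tonight, elute two fresh punches in the same volume with shaking, but reserve enough spot for DNA first. Freeze spare eluate for when the pLDH or aldolase beads arrive.

You needn't wait for them, though, as species PCR is the most useful next step for anything still negative. Another species alone explains the result, while no Plasmodium suggests a field false positive or a degraded card. If it is falciparum, type hrp2 and hrp3 with 3D7, Dd2 and HB3 controls, and call a deletion only when two other single-copy genes amplify.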